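On day six, prostate cancer cells given a low dose of an MTAP enzyme inhibitor can look untouched, while a known sensitive line is already responding. By day twelve they too can be strongly inhibited. They possibly buy time by making extra enzyme, but a six-day test simply calls them resistant.

Whatever the mechanism, a test timed for rapid responders records a gradual response as no response.

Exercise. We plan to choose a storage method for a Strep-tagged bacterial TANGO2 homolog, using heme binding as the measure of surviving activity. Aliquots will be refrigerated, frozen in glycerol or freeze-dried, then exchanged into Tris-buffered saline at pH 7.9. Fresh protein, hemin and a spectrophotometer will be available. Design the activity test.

Solution. Samples will be declared dead if they haven't responded by some moment, so that moment must suit the material. The protein here is like the slow cell line, and the usual scan within an hour is like day six. Healthy aliquots could appear inactive, and good storage methods would be rejected along with bad ones.

In this family, the Soret absorbance peak can need more than four hours to appear with ferric hemin. Adding dithiothreitol (DTT) gives an earlier, larger peak. These facts come mainly from one bacterial protein, so establish the timing with your own fresh material.

Mix protein and hemin at 10 µM each, with and without 5 mM fresh DTT. Hold them at 20 °C in the dark and scan hourly for six hours, subtracting hemin-only and protein-only controls that have waited equally long. Use the plateau near 412 nm to select the condition and incubation time. Then test stored aliquots beside fresh protein, following any apparent failure for the full six hours in both conditions before recording it as inactive.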